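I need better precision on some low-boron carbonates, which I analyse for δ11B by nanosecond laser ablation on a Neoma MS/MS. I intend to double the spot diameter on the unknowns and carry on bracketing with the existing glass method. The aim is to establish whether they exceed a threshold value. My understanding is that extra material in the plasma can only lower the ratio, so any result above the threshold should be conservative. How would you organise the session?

Those results would not be conservative. Although loading theory and older instruments point to a decrease, this setup gives higher carbonate δ11B when the sample beam outgrows the glass beam. You could cross your threshold through bias alone.

1. Select a modest diameter that yields about 40 mV of 11B on 10^11 Ω amplifiers from your lowest-boron unknown.
2. Above all, give the glass that diameter too, to within 10 μm, along with the same fluence, pulse rate and mode. Do not resize either beam to balance ablated mass.
3. Keeping the glass fixed, run triplicates of a homogeneous carbonate below, at and above that diameter, resolving differences under 1‰. Plot δ11B(d) − δ11B(matched) against (d/d_glass)², and look for an upturn beyond one. This local check matters because the evidence is sparse and no universal correction exists.
4. Verify that secondary standards resembling your unknowns in texture and B/Ca read correctly within combined uncertainty, and clean the skimmer cone between sessions.

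Compare only the measurements made with matched beams against your threshold.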